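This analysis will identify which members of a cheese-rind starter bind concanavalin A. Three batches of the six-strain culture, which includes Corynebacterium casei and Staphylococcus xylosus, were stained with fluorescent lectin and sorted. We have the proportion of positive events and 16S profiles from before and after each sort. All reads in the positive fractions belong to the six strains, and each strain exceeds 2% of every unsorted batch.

Standard enrichment scoring will be used. A separate, unscored candidate list is needed when taxa recur in positive fractions yet go undetected before sorting, because filtering would then remove possible binders. Here every sorted strain is well measured in every input, so that list would be empty. For each batch, we will multiply the proportion of positive events by the strain's relative abundance in the positive fraction, then divide by its input abundance. Strains with the highest means will be grown individually and checked for staining that methyl mannoside blocks.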